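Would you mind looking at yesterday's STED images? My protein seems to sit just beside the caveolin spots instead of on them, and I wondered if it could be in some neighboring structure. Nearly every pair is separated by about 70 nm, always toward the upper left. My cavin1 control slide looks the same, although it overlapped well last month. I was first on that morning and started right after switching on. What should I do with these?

I'd set these aside for colocalization and reimage the same slides, because this is almost certainly an offset between channels. A real neighboring structure would lie in random directions from caveolin, and cavin1 should sit right on it. The likeliest cause is that the microscope was still warming up, when beam alignment can shift.

Next time, leave the system and lasers on for at least an hour, or as long as your facility recommends, and let the slide settle on the stage for 15 minutes. Run the beam alignment, then image multicolor beads of about 100 nm or smaller with your actual STED settings, followed by the cavin1 slide. You want the channels to agree within about 10 to 20 nm. If they do, go ahead with your protein.

If the shift remains, check whether you acquired the channels as whole frames one after the other. Stage drift between frames gives this appearance too, and switching to line-interleaved acquisition should largely remove it. Reversing the channel order is a quick test, as an offset caused by steady drift will reverse while an optical one won't. A fixed offset on beads in a warm system means the alignment or stored channel correction needs attention, so send the facility manager those images.

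Keep yesterday's raw files, since they are probably still useful for spot counts, though poor alignment can affect size and brightness. You may also be able to rescue the overlap analysis. Measure the x and y offset in the cavin1 images, and if it is uniform across the field and stable over the period when you imaged your protein, apply that correction to your data. Don't derive it from your own protein, because that would build in the overlap you are testing. Treat the corrected result as provisional.

From now on, take a bead or cavin1 image at the start and end of each session, so any shift is measurable afterward.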